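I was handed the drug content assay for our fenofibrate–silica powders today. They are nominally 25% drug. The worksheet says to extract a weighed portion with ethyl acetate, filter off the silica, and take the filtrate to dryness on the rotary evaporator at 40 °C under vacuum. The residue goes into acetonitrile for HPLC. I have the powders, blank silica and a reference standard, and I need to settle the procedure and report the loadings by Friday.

Fenofibrate, silica and a 40 °C evaporation make me pause. When the purpose is to load the pores, those conditions can leave crystals and slow release, probably because the cool solution saturates before the drug is adsorbed. For that job I would boil off the solvent at atmospheric pressure and save the vacuum for final drying.

Here, though, the silica is filtered off before evaporation. My flask contains no pores to enter, so crystallization has no adsorption to compete with. Whatever solid forms will be dissolved again, and the HPLC response won't depend on whether it was crystalline. I'll keep the worksheet's settings.

1. I'll accurately weigh replicate portions of each well-mixed powder, so that I can see the sampling scatter.
2. I'll extract with ethyl acetate, filter, and rinse the silica into the same flask. Assaying a further extract separately will tell me whether any drug stayed behind.
3. I'll evaporate at 40 °C, lowering the pressure gradually so that I lose nothing through bumping.
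4. I'll dissolve the residue completely in acetonitrile, rinse it into a volumetric flask, and make up to the mark. If necessary, I'll dilute it into the calibration range.
5. I'll inject the samples alongside reference standards. Blank silica and silica spiked with a known amount of drug will go through the whole procedure to check interference and recovery.
6. I'll calculate percent loading as 100 × C × V × F/m. Here C is the measured concentration in mg/mL, V is the flask volume in mL, F is the dilution factor, and m is the powder mass in mg.

Friday's report will give the mean and spread for each powder, together with the recovery. My effort belongs in complete extraction and careful transfers, and the ordinary vacuum evaporation is right for this job.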